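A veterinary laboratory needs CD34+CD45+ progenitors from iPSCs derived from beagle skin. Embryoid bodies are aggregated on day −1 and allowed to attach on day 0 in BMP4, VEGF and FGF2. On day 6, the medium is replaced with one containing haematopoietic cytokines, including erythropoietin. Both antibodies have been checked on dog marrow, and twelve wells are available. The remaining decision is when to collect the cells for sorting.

Collect on day 7, counting from plating. In this system, double-positive cells appear around days 6–7, as the first round cells detach, and can be gone by day 9. They are already emerging when the cytokines arrive, so the new medium needs no waiting period. Floating cells keep accumulating afterwards but become overwhelmingly erythroid. A day 12 harvest, customary for human cells, therefore gives plentiful cells and few or none of those wanted.

This timing rests on one protocol and apparently one line, so confirm it by staining wells daily on days 5–9. Examine floating and adherent fractions separately, and choose the day with the highest yield:

Yield per well = viable cells per well × CD34+CD45+ fraction.

As a precaution, retain floating cells at the medium change. Pool them with the gently dissociated adherent layer at harvest, unless the pilot favours one fraction. Sort live, single, double-positive cells, and describe them as primitive-like progenitors. To obtain more, plate additional wells and keep the same harvest day.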